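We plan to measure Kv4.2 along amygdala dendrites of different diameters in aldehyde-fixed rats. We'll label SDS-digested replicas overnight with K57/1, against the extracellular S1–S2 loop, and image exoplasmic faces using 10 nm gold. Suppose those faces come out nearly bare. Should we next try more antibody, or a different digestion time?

Before changing either, consider that you would have searched just one of two surfaces, chosen from the antibody's description. An empty field cannot tell you whether labeling failed or succeeded somewhere else. With only exoplasmic faces in view, you could use up your replicas optimizing a reaction that already works, and perhaps add background doing it.

Put the same grids back in the microscope and look at the protoplasmic faces. That is where K57/1 labels in fixed rodent amygdala, although its immunogen would suggest otherwise. The reason hasn't been found, so don't assume other loop antibodies will do the same.

You should see gold over extrasynaptic dendritic membrane. Verify that a C-terminal Kv4.2 antibody reproduces the pattern, and that it is present in wild-type but absent from knockout mouse tissue prepared the same way. If so, make your diameter comparison on protoplasmic faces. Adjust concentration or digestion only if both faces are bare.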